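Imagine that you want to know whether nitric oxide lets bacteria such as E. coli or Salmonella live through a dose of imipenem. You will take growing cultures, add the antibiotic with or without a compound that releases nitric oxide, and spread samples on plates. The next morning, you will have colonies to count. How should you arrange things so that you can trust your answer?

Run the experiment in minimal glucose medium as well as rich broth before you ever say that nitric oxide doesn't protect. Most of us would reach for LB and stop there. But a dose that makes hardly any difference in rich broth leaves most cells alive in minimal medium. We know this for one strain of each species, using imipenem and 750 micromolar spermine NONOate. With other strains, drugs or donors, you'll need to check.

Why should the food matter? Probably, in part, killing relies on the proton motive force, and cells in broth hold on to more of it under nitric oxide. It could also be that growth stops more completely in minimal medium. That question is unsettled, and comparing the media won't decide it.

At the bench, grow log-phase cells in each medium and keep them in it for treatment. Set up four tubes apiece: nothing, donor, drug, and both. Count before and about two and a half hours after, and ask within each medium whether the donor raised the fraction surviving imipenem. Then write the medium into the sentence that states your result.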